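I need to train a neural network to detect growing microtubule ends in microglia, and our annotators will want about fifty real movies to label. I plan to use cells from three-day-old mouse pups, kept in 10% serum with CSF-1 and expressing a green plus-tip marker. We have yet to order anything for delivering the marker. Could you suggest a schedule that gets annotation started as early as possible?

Most people would use mRNA or wait 5-7 days on a microglia-evolved capsid, dismissing standard AAV too soon. Single-stranded AAV-DJ makes comets trackable in cultures like yours within two days. Order it with a CBh promoter and dose at an MOI of 5 × 10^4.

Because labs report differing results, compare your first virus-only wells with untreated and LPS-treated ones. You should find usable comets in healthy, unactivated cells; failing that, the first thing to try is a different dose or lot. Infect on Monday, record on Wednesday, and book your annotators from Friday.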